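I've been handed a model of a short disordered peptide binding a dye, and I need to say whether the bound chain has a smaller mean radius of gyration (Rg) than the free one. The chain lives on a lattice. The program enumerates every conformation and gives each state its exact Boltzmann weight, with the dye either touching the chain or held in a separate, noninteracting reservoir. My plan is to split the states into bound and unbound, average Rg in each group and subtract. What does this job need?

At equilibrium, a protein that is not interacting with its ligand has the same distribution of shapes as the protein alone. Using unbound states as the reference depends on the data reaching that limit.

Finite simulations don't always reach it. In replica exchange runs of a disordered androgen receptor fragment, unbound frames are more expanded than a separate ligand-free run, which makes binding look like compaction. Binding timescales might leave extended shapes overrepresented among unbound frames, or slow sampling might offset the runs.

But my program enumerates every conformation with its exact weight. There is no trajectory, so there are no binding timescales and nothing is left unsampled. With the dye in its reservoir, each conformation's weight is the ligand-free weight times a constant, and that constant cancels on normalizing. My unbound ensemble therefore is the ligand-free ensemble.

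I'll calculate Σ(weight × Rg)/Σ(weight) for each group, subtract unbound from bound, and report that as the model's change in mean size on binding.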